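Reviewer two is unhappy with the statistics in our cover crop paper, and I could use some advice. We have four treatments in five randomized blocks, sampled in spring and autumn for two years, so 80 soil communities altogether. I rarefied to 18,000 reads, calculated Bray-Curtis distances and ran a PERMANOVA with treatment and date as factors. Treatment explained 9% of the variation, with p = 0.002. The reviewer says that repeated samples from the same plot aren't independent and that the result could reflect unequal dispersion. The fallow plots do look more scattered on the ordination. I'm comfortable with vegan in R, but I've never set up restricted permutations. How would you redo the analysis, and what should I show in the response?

The reviewer is right: you have 20 independent plots, so shuffle whole plots within blocks. With unique plot IDs and rows ordered by plot, then date, use:

`h <- how(blocks = meta$block, plots = Plots(strata = meta$plot, type = "free"), within = Within(type = "none"), nperm = 9999)`

`adonis2(d ~ block + date + treatment, data = meta, permutations = h, by = "terms")`

Take only the treatment test from this. R² should stay at 9%, though p may rise.

For dispersion, run `betadisper` on treatment-by-date groups, average the distances per plot, and fit an ANOVA with block and treatment.

Show the permutation scheme, both tests, ordinations by date and a rerun without fallow. Your balanced design limits dispersion's influence, but if the effect disappears without fallow, narrow your claim accordingly.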